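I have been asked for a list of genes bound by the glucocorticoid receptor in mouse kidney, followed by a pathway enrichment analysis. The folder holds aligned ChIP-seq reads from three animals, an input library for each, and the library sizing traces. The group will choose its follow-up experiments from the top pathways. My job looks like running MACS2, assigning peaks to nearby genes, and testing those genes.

The pathways depend on the peaks, and a sparse input can underestimate background, multiplying calls severalfold and padding my gene list. Before annotating, I will run MACS2 with and without `-c`, fixing `--nomodel --extsize` at the measured insert size. I will inspect the added peaks separately. Do they rise above flanking ChIP coverage and carry the receptor's motif more often than matched random regions? If so, the input stays. Otherwise, I will annotate the no-control peaks, minus obvious input pileups. Evidence for this problem is limited, so my own comparison decides.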